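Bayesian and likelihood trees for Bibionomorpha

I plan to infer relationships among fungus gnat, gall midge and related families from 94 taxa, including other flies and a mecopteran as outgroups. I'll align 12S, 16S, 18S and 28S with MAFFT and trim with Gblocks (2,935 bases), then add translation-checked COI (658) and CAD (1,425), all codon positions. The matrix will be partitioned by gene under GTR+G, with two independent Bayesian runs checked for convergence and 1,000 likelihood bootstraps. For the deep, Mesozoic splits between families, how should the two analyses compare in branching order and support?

Both analyses respond to the same site patterns through the same substitution model, so they should favour much the same tree. Their support values measure different things, however. A posterior probability expresses confidence given the model and this matrix, whereas a bootstrap measures how well a grouping survives resampling of sites. If a deep split had almost no historical signal, its bootstrap would usually be low, but its posterior could still be high through chance patterns or slight model misfit.

Saturated third codon positions could supply such patterns. They make up about 690 of the 5,018 sites, or 14%, though a larger share of the variable ones, and those in COI are probably largely randomised over Mesozoic distances. Gamma rates assign such sites to fast categories, where they have little influence on deep branches, and dense taxon sampling helps further. Shared base composition could still tip a short internode, but is unlikely to overturn splits well supported by the conserved ribosomal sites and first and second positions. Any such bias would also act on both methods, so it gives little reason for them to disagree, although it means that agreement is not independent confirmation.

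The two trees should therefore have largely the same branching order between families, with differences confined to short, weakly supported internodes. Posteriors should generally exceed bootstrap proportions. Well-marked clades will score highly in both, while some backbone nodes may show posteriors of 0.95 or more with bootstraps of roughly 50 to 75%, and those should be treated as tentative.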